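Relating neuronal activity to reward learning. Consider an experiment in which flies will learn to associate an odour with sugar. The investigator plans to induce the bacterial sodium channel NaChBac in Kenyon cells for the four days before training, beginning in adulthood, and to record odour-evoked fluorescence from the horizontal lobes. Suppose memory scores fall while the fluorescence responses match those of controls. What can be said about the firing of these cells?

Those observations leave firing undetermined. Although NaChBac is widely used to increase excitability, four days of adult expression in Kenyon cells greatly reduces spiking and impairs olfactory learning, with apparently normal odour-evoked calcium in axons and dendrites. The images suggest little has changed, the channel's reputation suggests hyperexcitability, and both suggestions are wrong.

The appropriate measurement is the relation between injected current and spike number, obtained at the time of training. Somata are recorded in whole-cell configuration in the living fly and held near −60 mV. Steps lasting one second run from −40 to +100 pA at 10 pA intervals. Fast, narrow spikes are counted and confirmed by eye, slow plateaus are omitted, and the counts are compared with those from identically induced flies lacking NaChBac.

Where patching is impossible, mean ΔF/F across several odours and all cell bodies, responsive or otherwise, can disclose a deficit. It cannot verify normal spiking, as other sources of calcium contribute. The investigator should therefore obtain day-four counts before assigning the memory defect to too much or too little firing.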